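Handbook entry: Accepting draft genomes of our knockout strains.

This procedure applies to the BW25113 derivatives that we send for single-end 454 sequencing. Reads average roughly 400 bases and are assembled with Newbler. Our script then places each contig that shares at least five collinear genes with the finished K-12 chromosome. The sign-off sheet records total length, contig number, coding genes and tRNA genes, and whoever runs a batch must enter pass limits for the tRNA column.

The usual approach is to take the reference's 86 tRNA genes, perhaps less the duplicate copies, as the target. Both versions reject sound drafts. Tandem arrays that break contigs are generally lost in their entirety, along with most tRNAs inside rRNA operons, so roughly half the genes never reach the final sequence.

1. Enter 46 as the expected value and 39–53 as the starting limits. These allow for the normal losses in K-12 with this pipeline, but they are working limits that still need the check in step 4.

2. For a different background, calculate the expected value as reference total minus all tRNAs in rRNA operons minus all other tRNAs in repetitive tandem arrays of about read length or more. Do not add back one copy per array, because usually none remains. The occasional survivor makes this an estimate.

3. Compare those loci with the contig ends and adjust the list. An array that assembles through should stay in the count.

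4. Run several trusted assemblies through the same steps and recentre the limits on their median. Write down whether all contigs or only placed contigs were scanned, since the five-gene rule discards short ones. Scan the reference with the same predictor, because annotation methods can disagree even on complete sequence.

5. Align a failing draft to the reference before booking another run. Accept absences at repeat breaks common to the batch. Follow up any solitary tRNA absent from unique sequence, because repeats do not explain it.

6. Never order extra coverage to raise the tRNA count, since reads of the same length fail at the same repeats. A raised contig number is the better warning of thin coverage. Length and coding gene totals can look normal regardless of tRNA losses.

7. Reset the limits after changing assembler or adopting paired reads. Reads that cross the repeats should return almost the full complement.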